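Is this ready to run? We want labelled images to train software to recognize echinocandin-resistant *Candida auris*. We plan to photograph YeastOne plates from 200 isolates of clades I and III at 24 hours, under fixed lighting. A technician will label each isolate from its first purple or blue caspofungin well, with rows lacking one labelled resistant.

**Best answer:** Not yet, because your labels come from a proxy that two different states can share. Both thriving cells and inhibited but metabolically active cells can switch an indicator on, and software trained on those labels inherits the confusion.

On YeastOne, an entirely pink caspofungin row can belong to an *FKS1* mutant or to a wild type whose growth is inhibited. Your model would learn to call both resistant, and could still score well against your labels.

Have the technician inspect all-pink caspofungin rows with a magnifying mirror and record the lowest concentration showing about 50% less growth than the drug-free control, ignoring color. Validate this off-label reading against sequenced isolates and reference microdilution. Never assign the label from caspofungin alone. Read anidulafungin and micafungin by color, treat either MIC above 0.25 mg/L as a suspected mutation, and sequence *FKS1* before that image enters the training set.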